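In a male fruit fly's wing disc, slow-growing Minute cells hold less territory against normal neighbors than in a female's. The reason is unknown, but an unsexed, male-rich sample can falsely suggest fiercer competition. Any comparison can mislead when its groups contain different shares of high- and low-reading material.

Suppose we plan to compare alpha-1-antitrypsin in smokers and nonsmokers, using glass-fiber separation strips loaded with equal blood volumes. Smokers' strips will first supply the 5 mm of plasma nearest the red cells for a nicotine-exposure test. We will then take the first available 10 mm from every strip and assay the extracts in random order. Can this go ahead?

The two groups will contribute different stretches of strip, much as the fly samples contribute different sexes. Only nonsmokers retain the band beside the red cells, which can yield nearly twice the protein per area of the remainder. This too is unexplained. Smokers could read about 30% low, hiding a real increase or inventing a deficit. Recovery also slopes gently beyond that band, so match both ends of the cut:

1. Map the device in 5 mm sections, using triplicates from at least two donors.
2. Unless the map indicates otherwise, exclude the first 5 mm from everyone's protein sample.
3. Extract one piece from 5 to 20 mm.
4. Correct strip-wide offsets by normalizing to total protein, and retain raw values, since people's totals really differ.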